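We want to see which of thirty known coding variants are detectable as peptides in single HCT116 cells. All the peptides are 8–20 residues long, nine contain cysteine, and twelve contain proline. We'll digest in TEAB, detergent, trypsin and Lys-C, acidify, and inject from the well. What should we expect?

Each answer depends on one particular molecule, and your recipe does nothing to keep it in the form you'll search for. Wherever that is so, the most reactive targets tend to be selectively missed.

Abundance will limit all thirty, but the nine cysteine peptides may be absent altogether, probably because they are oxidised or held in disulfides. You might wrongly decide that those variants aren't translated.

Give them a chance by adding fresh dithiothreitol (DTT) to the master mix, starting at 1 mM. You needn't alkylate, provided you bring the digest promptly to about pH 2, keep it cold and inject it without neutralising. Make sure the software doesn't assume carbamidomethylated cysteine, which would hide whatever you recover. Success varies from lab to lab, so first run matched cells with and without DTT, and confirm that cysteine peptides from abundant proteins appear before interpreting any missing variant.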